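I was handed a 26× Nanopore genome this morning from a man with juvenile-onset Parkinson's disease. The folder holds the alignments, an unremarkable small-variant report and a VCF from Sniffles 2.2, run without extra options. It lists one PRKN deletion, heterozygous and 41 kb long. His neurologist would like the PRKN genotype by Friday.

I cannot infer a normal second allele from this VCF, because a bigger deletion could have failed the caller's coverage test. For now I will write "undetermined". I need binned depth extending a few megabases past each end of the gene, where ratios to baseline near 0.5, 1.5 or 2 would suggest deletion, duplication or triplication. Then I will try `--long-del-coverage 1.5 --long-dup-coverage 1.1`, checking anything new against depth and junction reads. That may rescue a deletion, but for large gains I will rely on depth, as even realignment can fail. Two variants would need phasing.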